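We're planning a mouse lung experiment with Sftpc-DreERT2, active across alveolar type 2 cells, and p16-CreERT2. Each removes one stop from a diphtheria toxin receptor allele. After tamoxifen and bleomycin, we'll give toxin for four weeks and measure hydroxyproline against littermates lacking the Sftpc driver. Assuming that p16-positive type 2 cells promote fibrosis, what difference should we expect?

Possibly less than the true benefit. You will have a large population restrained by just one barrier, and barriers that reduce expression rarely eliminate it. In bacteria, even saturating repressor leaves T7 promoters with some output, which increases with the supply of polymerase.

Your multiplier is cell number. Dre will leave type 2 cells generally with a single stop, and those making a trace of receptor could die at each dose. Losing these cells can itself promote fibrosis, while your controls retain both stops in them. The difference could narrow or even reverse.

In liver, a broad driver with the receptor allele can give fibrosis after weeks of toxin without the second driver, probably through such leak. For lung it remains a suspicion, of unknown size. If you can keep only one control, use Sftpc-DreERT2 plus the receptor allele without p16-CreERT2, given the same bleomycin, tamoxifen and toxin. Pilot those mice without bleomycin, comparing toxin with vehicle after tamoxifen. If the stop holds, cell death and collagen should be alike in both groups.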